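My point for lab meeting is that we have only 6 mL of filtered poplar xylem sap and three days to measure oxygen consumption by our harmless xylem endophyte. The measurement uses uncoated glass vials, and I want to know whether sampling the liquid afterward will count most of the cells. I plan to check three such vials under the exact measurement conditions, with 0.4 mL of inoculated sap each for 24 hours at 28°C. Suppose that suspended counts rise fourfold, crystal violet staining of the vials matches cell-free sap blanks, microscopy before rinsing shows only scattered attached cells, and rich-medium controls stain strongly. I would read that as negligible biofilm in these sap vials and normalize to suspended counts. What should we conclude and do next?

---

Your reading would fail if many cells sat somewhere the pipette misses, so the question is where they could hide. A fragile film might wash off during crystal violet staining and leave a falsely clean vial. However, you look before rinsing and see only scattered cells, which rules out that explanation. The stain might also work poorly on this organism, or sap residue might confuse the signal. The strong rich-medium staining answers the first doubt, while the sap blanks and independent microscopy answer the second.

Could the cells simply have been too inactive to attach? A fourfold rise shows that they grow in sap. It might still seem surprising that a xylem endophyte leaves the surface nearly bare, but glass is quite different from a vessel wall under flow, and you only need to know what happens in the vial. Since you are using the actual sap, glass and measurement conditions, you are not extrapolating, provided the measurement falls within the 24 hours tested.

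That leaves the scattered cells themselves. Staining has a detection limit, so you cannot claim zero attachment, and you could try stripping the walls to count them. But a sparse scattering beside a growing suspension is unlikely to change your normalization appreciably, and validating a recovery method would use time and sap that you need. Three test vials take 1.2 mL, and three matching blanks would bring that to 2.4 mL, leaving about 3.6 mL and two days. That is enough for at most nine more vials at the same volume, which are better spent on the oxygen measurement.

If the results come out as you describe, I would be confident in telling lab meeting that biofilm is negligible in these sap vials over 24 hours and that sampling the liquid should count most of the cells. Go ahead with the oxygen measurements in the same uncoated vials and normalize to suspended counts, with no further attachment tests.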